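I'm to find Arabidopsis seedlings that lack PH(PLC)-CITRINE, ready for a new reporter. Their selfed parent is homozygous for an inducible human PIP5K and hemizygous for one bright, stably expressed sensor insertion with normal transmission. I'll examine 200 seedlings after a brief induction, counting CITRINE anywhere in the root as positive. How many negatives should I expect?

Sorting by a missing signal makes me pause, because a signal with an additional prerequisite can hide true positives. Capsule-making E. coli can look barely slimy, probably because sliminess also requires shedding the polymer. Similarly, this sensor can fail to reach the membrane even when the kinase raises PtdIns(4,5)P2 enormously, so strong lines look inactive.

That may well happen on my plates. But cytosolic CITRINE still glows, and I'm counting fluorescence wherever it sits. No seedling can change category because its sensor stayed put.

I therefore expect ordinary 3:1 segregation, giving about 50 dark seedlings, with roughly 38 to 62 unsurprising by chance. I'll set the exposure against a non-transgenic root, score the plates under the fluorescence microscope, and move the dark seedlings to inducer-free medium to grow on.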